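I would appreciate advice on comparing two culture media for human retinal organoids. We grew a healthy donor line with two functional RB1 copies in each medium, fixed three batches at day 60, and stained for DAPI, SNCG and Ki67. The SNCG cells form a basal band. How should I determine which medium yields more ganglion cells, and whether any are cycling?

Your existing panel is suitable. SNCG counts become misleading when RB1 loss produces proliferating, tumor-like cone precursors that express neuronal markers. Your organoids have functional RB1, so you need no extra stain to exclude that population.

Count SNCG-positive cell bodies in evenly spaced sections, blind to medium, and estimate numbers per organoid. Divide those with Ki67-positive nuclei by the total, checking z-stacks so that neighboring progenitors are not mistaken for them. Expect very few to be cycling. Compare the media across your independent batches.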